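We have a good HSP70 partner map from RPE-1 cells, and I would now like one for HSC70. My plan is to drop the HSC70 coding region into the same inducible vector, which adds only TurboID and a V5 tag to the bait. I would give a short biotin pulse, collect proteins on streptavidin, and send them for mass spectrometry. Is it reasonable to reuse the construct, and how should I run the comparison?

Yes, reuse it. Moving from HSP70 to HSC70 causes trouble when partners are trapped through a fused wild-type ubiquitin. HSC70 can then lose nearly all its signal, probably because chains on lysine 48 direct the fusion to the proteasome, and such baits need K48R ubiquitin. Your vector adds a biotin ligase and an epitope tag. It has no fused ubiquitin to mutate, so a standard proximity-labeling workflow is appropriate.

1. Clone HSC70 in the same orientation and with the same linker as HSP70, and verify the plasmid by sequencing.
2. Prepare a TurboID-only line with matching localization to measure bystander labeling. Include uninduced cells to reveal naturally biotinylated proteins and bead binders.
3. Adjust induction so that both baits are expressed at similar, modest levels, and check their localization by V5 staining.
4. Apply your established biotin pulse, and confirm labeling on a streptavidin blot.
5. Grow at least three or four independent cultures per condition. Run fresh HSP70 samples alongside HSC70 so that batch differences do not resemble specificity.
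6. Stop labeling on ice, wash away free biotin, and lyse the cells. Capture equal amounts of protein on streptavidin, wash stringently, digest, and inject the samples in random order.
7. Log-transform and normalize the intensities, treating missing values consistently. Test each bait against TurboID alone with a moderated t-test at a 5% false discovery rate.
8. Compare the baits directly among the enriched proteins, since passing a cutoff in just one list does not establish a difference.
9. Look for familiar partners such as HOP, HIP and HSP90, and confirm the most interesting new candidates with an independent assay.

Read the results in the usual way, as proteins that come near each chaperone, some of which will bind it directly.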